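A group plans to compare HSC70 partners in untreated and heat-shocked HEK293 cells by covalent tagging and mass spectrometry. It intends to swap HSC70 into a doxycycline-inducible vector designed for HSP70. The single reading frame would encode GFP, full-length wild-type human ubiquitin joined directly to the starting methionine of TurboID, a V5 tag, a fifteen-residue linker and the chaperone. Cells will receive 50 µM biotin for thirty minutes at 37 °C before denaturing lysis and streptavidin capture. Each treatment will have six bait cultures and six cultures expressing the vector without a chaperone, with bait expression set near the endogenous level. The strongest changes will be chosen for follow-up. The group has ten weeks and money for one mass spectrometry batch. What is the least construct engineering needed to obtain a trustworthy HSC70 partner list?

The main concern is whether the inherited GFP and ubiquitin must go. A permanently ubiquitinated HSC70 could be degraded or attract ubiquitin receptors and proteasome subunits, which would be hard to distinguish from real partners. Here, however, ubiquitin is full length and wild type, so it retains its terminal diglycine, and cellular deubiquitinases should cut efficiently after it. A following proline would impede cleavage, but the next residue is methionine, which is also generally stabilising when exposed. The working bait should therefore be TurboID–V5–linker–HSC70, with GFP–ubiquitin released separately.

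The remaining tag could be a problem if it blocked cochaperone binding. Its amino-terminal position leaves free the carboxy-terminal tail recognised by CHIP and HOP, and the linker provides clearance from the ATPase domain. HSP70 and HSC70 share this architecture, so the swap gives no reason to move it.

The vector without a chaperone undergoes the same cleavage, yielding free TurboID and the same GFP–ubiquitin by-product. Because it is included under both treatments, it accounts for that by-product and for general effects of heat on labelling. Both groups receive biotin at 37 °C, avoiding a direct temperature difference during the pulse. Near-endogenous expression limits overexpression artefacts, and denaturing lysis cannot remove a covalent label. None of these concerns justifies spending part of the ten weeks on redesign.

The least engineering needed is thus the planned swap alone: replace HSP70 with full-length HSC70, ending at its native stop codon, and keep the rest of the vector. Confidence is high that this will produce a correctly processed bait, and reasonably high that the planned comparisons will give a trustworthy list of HSC70 neighbours, including cochaperones and clients, from which to choose the strongest changes.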